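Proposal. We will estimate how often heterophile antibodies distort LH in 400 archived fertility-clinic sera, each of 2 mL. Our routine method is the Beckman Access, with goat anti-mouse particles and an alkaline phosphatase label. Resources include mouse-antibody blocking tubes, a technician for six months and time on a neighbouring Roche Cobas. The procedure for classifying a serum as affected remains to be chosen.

Review. One of your possible probes can itself be bound by the assay under examination. Counting responses to such a probe risks counting disturbances that the investigator introduced. Were you to score every change after blocking as interference, you would probably be including reactions between mouse blocker and anti-mouse particles, and would overstate prevalence.

On Access LH, the tubes create an erratic upper tail: most sera stay near baseline, but an appreciable minority increase 2- to 40-fold, with Roche unmoved. Start instead with untreated sera on both platforms, establish the usual bias, and select discordant pairs. Block those, plus several interference-free controls, and remeasure on both. Count a fall into agreement as probable interference, and a Beckman-only rise as probable tube artifact. List any remaining untreated discordance as unresolved, since neither a rise nor an unchanged value clears a serum.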